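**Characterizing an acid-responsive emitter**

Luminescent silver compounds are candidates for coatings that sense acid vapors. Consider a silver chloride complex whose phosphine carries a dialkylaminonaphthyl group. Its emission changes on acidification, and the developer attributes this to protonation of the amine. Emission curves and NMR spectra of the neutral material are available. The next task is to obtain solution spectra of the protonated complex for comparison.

The acid's anion largely decides whether such a complex survives. Triflate does little to stabilize silver, so triflic acid can produce insoluble AgCl and a phosphonium salt despite cooling. Hydrogen chloride supplies a second chloride to the metal, giving what is best described as an ammonium dichloroargentate zwitterion.

Dissolve about 10 mg in CD₂Cl₂ and collect reference spectra at −70 °C. With the tube in dry ice, add one equivalent of 4 M HCl in dioxane, then return it to the cold probe. Look for an N–H near 10 ppm and confirm it by ¹H–¹⁵N HSQC.

A shapeless phosphorus resonance does not establish silver loss. Raise the temperature to −60 °C and, if necessary, −50 °C to reveal Ag–P splitting. Further warming risks decomposition. Keep proton decoupling on, because P–H and Ag–P couplings can both approach 500 Hz.

These conditions derive from a single ligand, so check stability by repeating the coldest spectrum. The product also differs from the simple silver chloride cation, and its emission need not represent the response to other acids.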